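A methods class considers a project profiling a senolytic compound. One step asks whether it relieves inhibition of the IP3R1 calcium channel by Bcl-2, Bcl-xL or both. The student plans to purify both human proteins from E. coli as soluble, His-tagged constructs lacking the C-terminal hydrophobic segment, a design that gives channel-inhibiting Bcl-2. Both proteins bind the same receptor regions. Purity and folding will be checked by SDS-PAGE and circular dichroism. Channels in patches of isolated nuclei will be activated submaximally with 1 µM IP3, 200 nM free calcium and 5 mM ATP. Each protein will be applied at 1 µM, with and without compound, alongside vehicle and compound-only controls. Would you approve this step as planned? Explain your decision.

Your readout will be the change in channel open probability when compound is added alongside each protein. For that to measure relief, the protein must first inhibit the channel, and the compound must then undo that inhibition. An unchanged value could reflect failure at either step.

A direct effect of the compound on the channel could mimic relief, but your compound-only control covers that. Overwhelming stimulation could conceal inhibition, but your activation is submaximal. The tag or truncation could inactivate Bcl-2, but you already know this design yields an inhibitor.

That assurance does not extend to Bcl-xL. You might expect it to follow because the proteins are related and bind the same receptor regions. However, binding and changing gating are separate events. The deleted segment could be needed to concentrate Bcl-xL at the membrane or orient it against the channel. I also know, as background about this protein, that its tail influences dimerization, and that Bcl-xL can sensitize IP3 receptors under some conditions. Truncated Bcl-xL at 1 µM might therefore inhibit, do nothing or even activate.

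Would your quality checks distinguish these outcomes? A pure, helical protein that cannot inhibit would pass both SDS-PAGE and circular dichroism. Your protein-only recordings would eventually reveal the problem, but you would then have spent difficult patches on a comparison with no inhibition to relieve. Rescue seen only with Bcl-2 could look like selectivity, although the compound might act perfectly well on native Bcl-xL.

I cannot be sure the truncated protein will fail, but the risk is substantial and affects half of your question. I would approve the Bcl-2 arm and revise the other to use full-length Bcl-xL. Before adding any compound, establish in a few patches that this preparation lowers open probability relative to its matched buffer, including any detergent needed to keep it soluble. Once it does, proceed with the comparison.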